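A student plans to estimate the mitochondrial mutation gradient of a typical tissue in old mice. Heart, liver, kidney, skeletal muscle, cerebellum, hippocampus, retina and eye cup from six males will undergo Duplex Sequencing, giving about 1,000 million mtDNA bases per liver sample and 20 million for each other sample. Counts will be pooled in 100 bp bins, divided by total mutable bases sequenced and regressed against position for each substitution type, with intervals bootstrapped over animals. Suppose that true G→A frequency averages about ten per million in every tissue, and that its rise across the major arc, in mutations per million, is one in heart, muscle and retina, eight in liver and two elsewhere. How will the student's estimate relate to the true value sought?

Let's start with what pooling assumes. Adding counts and dividing by total bases works well for repeated samples of one material, because they share a gradient and deeper samples deserve more weight. It also works for different materials sequenced about equally. Here we have different gradients and very unequal depths, so we need to check whether one tissue could take over.

Each mouse contributes 1,000 million liver bases and 140 million from the other seven tissues combined. Liver therefore carries about 88% of the weight. Having the same average mutation frequency everywhere doesn't help, because the slopes are still weighted by depth. The pooled rise is (1,000 × 8 + 60 × 1 + 80 × 2) divided by 1,140, or about 7.2 per million. If we count tissues equally, we get (8 + 3 + 8) divided by 8, or about 2.4, and the median tissue gives 2.

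Would the bootstrap warn us? Every mouse has the same imbalance, so every resample is also 88% liver. We would get a fairly tight interval around the wrong quantity.

We should also ask whether the shallow tissues can stand alone. Each supplies 120 million bases across six mice, of which roughly nine million are major-arc guanines, giving about 90 G→A mutations. That implies a rough standard error of three to four per million on each tissue's rise, and a little over one on the eight-tissue mean.

So the student will obtain a rise of about 7 per million, roughly three times the typical value of 2 to 2.4, and it will mostly describe liver. We should fit each tissue separately, average the slopes with equal weights, bootstrap that average over animals and report liver's steeper gradient explicitly. Moving much of the liver sequencing to the other tissues would make the corrected estimate usefully precise.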